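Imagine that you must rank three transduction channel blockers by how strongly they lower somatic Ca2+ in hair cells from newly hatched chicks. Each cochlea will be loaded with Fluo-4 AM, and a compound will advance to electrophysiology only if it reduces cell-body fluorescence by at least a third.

**Why might whole-soma means reject a good blocker?**

They include the apical puncta. Breaking tip links roughly halves lower-soma fluorescence, while the upper soma appears to remain bright, probably from trapped dye. Only individual images and profiles show this, and the upper soma's response to blockers is still open. If half the total signal stayed fixed while the rest halved, the total would fall by just a quarter and miss your cutoff.

**What should you measure first?**

Use the lower half, checking with bundle-to-base profiles that it excludes puncta. It dims when transduction is blocked, although its advantage over the whole soma remains to be demonstrated.

**How do you choose the final region?**

Load, then image the same cells at non-saturating gain before and after 100 µM tubocurarine. Compare upper, lower and whole-soma changes with a sham. If neither half dims, check loading and transduction before ranking anything. If both dim equally, rank by whole-soma values. If the lower half dims more, apply your cutoff there.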